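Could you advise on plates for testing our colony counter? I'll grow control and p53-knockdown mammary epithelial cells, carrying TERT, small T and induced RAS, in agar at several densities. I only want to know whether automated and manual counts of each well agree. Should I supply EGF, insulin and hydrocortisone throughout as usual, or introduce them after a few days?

Easy conditions can conceal differences between samples. Two calcium sensors, for example, may look alike until they face the magnesium found in cells. With your lines, constant supplements can let controls form colonies despite p53, so someone measuring p53 dependence might need to withhold them for three days.

That could happen in your plates, but it only misleads a comparison between lines. You are comparing two counts of the same well, and a colony is there to be counted whatever allowed it to grow. Use complete medium throughout, and let your seeding densities provide the range of counts.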